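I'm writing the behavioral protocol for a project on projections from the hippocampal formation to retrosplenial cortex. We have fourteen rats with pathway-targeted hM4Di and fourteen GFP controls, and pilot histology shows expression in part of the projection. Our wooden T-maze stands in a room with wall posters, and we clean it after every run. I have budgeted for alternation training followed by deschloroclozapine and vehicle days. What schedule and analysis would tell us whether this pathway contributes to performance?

Build in a pretrained condition in which the maze turns unpredictably between sample and choice, alongside your stationary task. You are only weakening the circuit, so an affected rat may get by on wood grain, joints, or marks that distinguish the arms. Cleaning leaves these intact, whereas rotation makes them all useless as guides.

First, add a fourth arm and mount the resulting symmetrical cross on a pivot. Turning your existing T would move the start and change the task. Keep the posters prominent.

Give roughly twelve stationary sessions of eight trials, followed by at least four rotation sessions without drug, so that you are not testing a reaction to novelty. A rotated trial goes like this:

1. With north closed, release the rat from south and force it east or west for food.
2. Pick it up and turn the maze 90° or 180°, clockwise or counterclockwise.
3. Close whichever arm now points north, open both goals, and bait only the side of the room opposite the sample.
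4. Release from whichever arm now points south, aiming for a delay near 10 seconds.
5. Score the choice by its position in the room.

Balance angle, direction, and sample side, never using a value more than twice running. With 180° alone, rats could learn to return to the same piece of wood. Match the handling and delay on stationary trials.

Test both groups with ligand and vehicle in counterbalanced order, ideally counterbalancing task order too. Confirm similar baseline accuracy and running times, and that controls remain well above 50% with rotation. Test virus by drug within each task, and require the three-way interaction before calling the effect rotation-specific. Bayes factors help separate sparing from an inconclusive result.

The evidence for this design is limited, and rotation may simply be harder, so compare the versions in your own controls. Directional cues also remain, so a deficit would not establish a failure of landmark use.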